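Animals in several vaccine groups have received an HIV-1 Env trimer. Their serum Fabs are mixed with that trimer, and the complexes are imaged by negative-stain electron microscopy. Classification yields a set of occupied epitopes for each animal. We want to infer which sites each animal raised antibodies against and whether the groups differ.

Let R be the set of epitopes an animal targets and M the set observed on the immunogen. An epitope enters M only if its Fabs occupy enough intact particles to form a recognizable class. Scarce antibodies may fall below that threshold, competitors may block them, and antibody-induced disassembly may remove usable particles. Assuming correct assignments, we therefore know only that M ⊆ R. Animals can share these biases, so unanimous negatives do not establish absence.

Now let H be the set observed on a related trimer. It also satisfies H ⊆ R, but different antibodies may cross the threshold. Losing strain-specific binders could expose conserved gp41 responses while sacrificing apex responses. Neither set need contain the other, so the best supported minimum repertoire is

U = M ∪ H, with U ⊆ R.

The mechanisms are untested and the evidence is limited, but this bound holds whatever causes the misses. It leads to the following procedure.

1. Obtain H using a stable, native-like trimer the animals never received, preferably with conserved sites of interest and serum binding in ELISA. Roughly 85% amino acid similarity is workable, with no known optimum.
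2. Split every animal's Fabs. Incubate 0.5–1 mg overnight with 15 µg of each trimer separately, then perform size exclusion and imaging. Match probes, conditions and approximate particle counts across groups.
3. Record M, H and disassembly, and calculate U.
4. Compare groups on M, H and U. A difference confined to M may reflect detectability or dominance.
5. If serum neutralizes another strain, add that strain's trimer and test assignments with mutant pseudoviruses.
6. Repeat the matched complex to see whether sampling alone explains additions. Consider another probe if the last enlarged U.

Because U remains a lower bound, check important missing epitopes with competition or mutant binding assays and call them "not detected with these probes."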